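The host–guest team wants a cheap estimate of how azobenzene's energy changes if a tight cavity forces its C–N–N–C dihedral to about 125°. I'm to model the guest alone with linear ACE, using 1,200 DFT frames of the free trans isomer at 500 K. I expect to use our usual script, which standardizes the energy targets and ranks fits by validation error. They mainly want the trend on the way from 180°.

A dihedral of 125° is 55° from planar, beyond what these thermal frames cover. So I'm extrapolating, and the validation frames can't judge that. Our script would remove the mean energy and be rewarded with a slightly better score. Yet for this very torsion, a mean-referenced ACE fit gives an unphysical downturn outside the data, even though nothing dissociates. The team could read that as a favorable twisted geometry.

I need isolated-atom energies for carbon, hydrogen and nitrogen, computed with the frames' functional and basis. Those become fixed one-body terms. My target is the total energy minus 12 carbon, 10 hydrogen and 2 nitrogen energies, fitted alongside the forces. Above all, I must turn off the standardization, or it will center the targets again.

This keeps the torsion sensible much further, although the reason isn't settled, and I should expect energies somewhat too high. I'll regularize a little past the force-error optimum and check ten or so DFT points down to 125°, adding data and rescanning if it fails. I'll deliver the trend from this fit, despite its slightly worse score.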